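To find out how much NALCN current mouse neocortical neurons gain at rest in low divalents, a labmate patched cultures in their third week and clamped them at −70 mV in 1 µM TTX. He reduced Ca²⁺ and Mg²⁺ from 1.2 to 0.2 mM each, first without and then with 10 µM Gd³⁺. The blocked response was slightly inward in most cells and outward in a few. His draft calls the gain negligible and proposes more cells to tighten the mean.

Calling the gain negligible may mistake two opposing currents for one small one. Gd³⁺ can also block a voltage-dependent outward current that appears in low divalents and offsets NALCN near rest. Up to about two thirds of the gain could be hidden, and extra cells would only make a biased mean more precise.

That outward current is poorly characterized, so he should look for it himself. In all four solutions, he should step from −100 to −50 mV without leak subtraction and calculate D(V) = (low − normal) − (low with Gd³⁺ − normal with Gd³⁺). Reversal far below 0 mV reveals the mixture.

He should then take the value at −100 mV, where contamination appears least, provided D(V)/V has flattened there. Scaling by driving force toward a 0 mV reversal gives 0.7 × D(−100) at rest.

The draft should give both this estimate and the net current. It should also say that the true gain could be larger, since the scaling assumes ohmic behavior and hyperpolarization can reduce the conductance of NALCN expressed in cell lines.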